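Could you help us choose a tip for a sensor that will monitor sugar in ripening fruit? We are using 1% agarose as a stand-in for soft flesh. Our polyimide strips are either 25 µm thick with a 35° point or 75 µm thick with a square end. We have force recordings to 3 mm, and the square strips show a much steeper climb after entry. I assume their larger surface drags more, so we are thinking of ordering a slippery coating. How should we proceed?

Force recorded after puncture contains both the cost of breaking the gel and friction along the shank. A fine point tends to cut a straight crack at almost constant force over the first millimeter or so. A square end can make branching cones and compress the gel ahead, steepening the slope by tens of times or more. Surface area alone therefore cannot tell you whether a coating will help.

1. Make a provisional prediction from tip angle and initial contact length, which is the thickness for your pointed strip and the larger cross-sectional dimension for the square one. Expect straight cracks and cones, respectively.
2. Run pilots to the full 3 mm, including the square end, and choose a load cell with ample room above the largest force.
3. Fit each trace before puncture (Ki) and after it (Ke), then calculate φ = Ke/Ki. Values below about 0.3 suggest straight cracking. Higher values can mean cones or friction. Sort trials before averaging, and look for switches partway down.
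4. Above all, film the cracks. Use DiI at 2 mg/mL in ethanol, which enters cracks but not intact gel, and allow a few seconds for staining. Track the tip as well, because with cones its penetration falls well short of stage travel.
5. Record withdrawal, where a substantial pull suggests friction or adhesion, and compare bare with lubricated strips. Lubrication can lower peak force severalfold, but film both conditions because it might also alter the crack.

If you see cones and little withdrawal force, sharpen and thin the tip first. If withdrawal force is large, the coating is worth pursuing.

Labs report mixed results, and these guides come from shallower insertions, so verify them in your gel. Then test the finalists in fruit, since equal stiffness does not imply equal fracture behavior.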